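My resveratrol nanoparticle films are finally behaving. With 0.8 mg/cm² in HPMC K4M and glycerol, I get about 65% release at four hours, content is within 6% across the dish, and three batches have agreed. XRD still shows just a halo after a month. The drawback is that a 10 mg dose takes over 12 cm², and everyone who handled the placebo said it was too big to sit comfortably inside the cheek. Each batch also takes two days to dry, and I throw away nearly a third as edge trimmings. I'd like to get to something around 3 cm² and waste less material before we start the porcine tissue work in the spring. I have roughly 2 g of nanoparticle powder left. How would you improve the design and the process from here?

I'd aim for a backed 3 cm² patch cast in individual moulds, but check release at the new loading first. You need 3.3 mg/cm², about four times your present loading, and in a persistent gel like K4M that could deliver fewer milligrams than you get now. Amorphous particles can dissolve faster than drug escapes, so it probably precipitates inside. This is uncertain for resveratrol, and dry-film XRD won't reveal it.

I'd double both the drug fraction and the dry thickness. Thickness alone would slow release and drying, while concentration alone risks aggregation and crystallisation.

Replace about half the K4M with a low-viscosity HPMC such as E15, keeping the glycerol-to-polymer ratio. That lets you cast with less water, but may not preserve release, so also try faster-disintegrating hydroxypropyl starch. Dispense by weight into level 15 × 20 mm silicone wells, which nearly eliminates trimming. Dry at 35 to 40 °C with moving air, protected from light because resveratrol isomerises. Cast the ethylcellulose backing separately and attach it with a little moisture or polymer solution, keeping ethanol away from the particles.

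Settle drying and comfort with placebos, then try two, three and four times the current drug fraction, adjusting thickness to give 10 mg, plus one starch version. Six patches of each use 240 mg of drug, or 480 mg of powder if it's half drug. Reserve at least half your stock for tissue work.

Compare milligrams released and disintegration times. If HPMC plateaus early, pursue starch before adjusting plasticiser or additives. Choose the thinnest version that keeps its uniformity, release and XRD halo after a month. Retest your current film with backing too, since one-sided release is slower. If none passes, use two 5 mg patches, one per cheek.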